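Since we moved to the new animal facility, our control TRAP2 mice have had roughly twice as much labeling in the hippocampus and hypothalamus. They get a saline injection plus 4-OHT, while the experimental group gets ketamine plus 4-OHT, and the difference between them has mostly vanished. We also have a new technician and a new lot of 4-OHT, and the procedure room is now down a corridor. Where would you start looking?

I'd start with the trip down the corridor. Transport and an unfamiliar room activate both the hippocampus and hypothalamus, and 4-OHT captures activity over several hours, so that background could easily swamp the ketamine effect. Inject in the housing room if you can. Otherwise, habituate mice to the trip for about five days, move them at least two to three hours before dosing, and leave them undisturbed for six hours afterward.

Next is the technician, since a longer scruff or an unfamiliar handler can add stress labeling. Watch a session, checking dose, volume and timing against the old protocol, and have that person do five to seven days of handling with saline injections. Avoid cage changes for two or three days before tagging.

Third is the housing itself. Check for a shifted light cycle, noise and rack vibration, and allow at least two weeks of acclimation after moving animals.

The 4-OHT comes last, because a more potent lot should raise labeling broadly and in both groups. Still, compare the active Z isomer content on the certificates, and check that the vehicle and preparation haven't changed, since these affect the dose and tagging window.

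Your existing sections offer the quickest clue. A disproportionate rise in the paraventricular hypothalamus suggests stress, and in the dentate gyrus and CA1, novelty. A similar fold increase everywhere points toward the 4-OHT or imaging, so reimage old and new slides together.

Then run a saline-only pilot with three or four mice per group: your current routine, the same technician injecting in the housing room, and an experienced handler injecting there. Add an old-lot group if any remains, plus a couple of mice without 4-OHT to check for leak. Whichever change restores your old baseline identifies the cause.

If none does, suspect the housing and try a quieter rack or room. Before committing a full cohort, confirm with Fos staining about 90 minutes after injection that ketamine still separates from saline.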